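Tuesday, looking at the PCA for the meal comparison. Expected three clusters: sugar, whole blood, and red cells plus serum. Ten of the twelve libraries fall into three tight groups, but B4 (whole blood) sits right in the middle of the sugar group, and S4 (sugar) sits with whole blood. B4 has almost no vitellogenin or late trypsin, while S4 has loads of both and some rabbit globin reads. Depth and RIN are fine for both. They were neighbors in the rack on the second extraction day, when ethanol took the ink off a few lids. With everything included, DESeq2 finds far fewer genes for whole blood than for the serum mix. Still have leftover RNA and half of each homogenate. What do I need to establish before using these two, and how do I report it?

This is almost certainly a B4/S4 swap, and I need to establish where it happened. Rabbit globin in S4 is the best evidence, being independent of the mosquito response. I'll count rabbit reads in all twelve, then run rabbit globin and vitellogenin RT-qPCR on the leftover RNA and fresh homogenate extractions, alongside known controls.

If reliably labeled homogenates show B4 fed and S4 unfed, with the RNAs reversed, I can relabel. If the homogenates are reversed too, the swap came earlier, and without traceable labels I'll drop both. Signs of mixing mean resequencing from clean material.

The swap probably explains the weak whole-blood result. I'll rerun DESeq2 both relabeled and without the pair, keep the original metadata, and report the correction, evidence and both analyses. Next time, ethanol-proof labels.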